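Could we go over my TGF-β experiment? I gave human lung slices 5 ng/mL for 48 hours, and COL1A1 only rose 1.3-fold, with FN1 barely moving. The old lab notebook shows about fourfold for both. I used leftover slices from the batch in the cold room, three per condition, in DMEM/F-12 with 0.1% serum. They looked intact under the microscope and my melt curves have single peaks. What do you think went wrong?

I suspect the cold storage, especially if the slices spent more than a few days in ordinary medium. They can look intact yet respond poorly. Your dose, timing and serum are reasonable.

Next I'd suspect inactive TGF-β, so use a new aliquot, reconstituted as directed with carrier protein. Donor variation or a high untreated baseline can also shrink the response, so compare your control ΔCt values with the notebook's.

Repeat with fresh and stored slices, ideally six per condition, after overnight recovery at 37 °C and a resazurin check. Measure SERPINE1 alongside your targets, replenishing TGF-β daily. If only fresh slices respond, switch to fresh tissue. If neither does, suspect the cytokine. If SERPINE1 rises alone, signaling works, and I'd extend treatment to 72 to 120 hours.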